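# Require a donor drop to call binding when the acceptor baseline wanders

When Cy5-labeled protein binds immobilized, Cy3-labeled RNA in zero-mode waveguides, the acceptor signal in some traces rises or wanders without any donor drop. This inflates FRET efficiency, A/(A + D), where A and D are the acceptor and donor intensities. The usual cutoff midway between the FRET states then needs manual adjustment, or it can count large excursions as binding. The likely source is protein sticking to the waveguide surface, but this isn't established, and protein held on nucleic acid beyond FRET range could look the same. Either way, binding within FRET range lowers the donor as the acceptor rises, so require both changes.

1. Inspect both channels and flag traces where the acceptor wanders while the donor stays flat.
2. Exclude donor blinks and bleaching, where the donor falls to background, because these could mimic binding.
3. Estimate D0, the donor intensity without FRET, for each flagged trace. Try the median of the upper donor plateau.
4. Calculate **M(t) = A(t) × [D(t) − D0]²** for every frame. Acceptor-only signal leaves the squared term near zero, whereas specific binding makes both factors large.
5. Set one threshold per trace and call frames above it bound. Stray signal raises M during binding, so read the bound level where stray signal is weakest. By calculation, a half-occupied frame gives one eighth to one quarter of that level, so try that range first, provided it clears the noise.
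6. Overlay the calls on both channels and confirm that events begin and end with opposing intensity steps.

This metric allows automatic assignment even with very strong stray signal. It is workable, but not shown to be more accurate than adjusting the FRET threshold by hand. Its known reach is E. coli S15 binding ribosomal RNA, with a stable donor and a bound FRET efficiency of roughly one half. Performance with other proteins, dyes or surfaces, or with low-FRET or multistate binding, isn't established.

To check another system, score traces, including the waviest, with both M and the midpoint cutoff. Include a donor-labeled nonbinding mutant with labeled protein at the working concentration. If the methods agree, keep the cutoff. If FRET calls lack a donor drop, use M. If M calls events in the mutant, revisit blinking, D0 and the threshold. This reveals whether stray signal distorts your calls, but not its source.

Keep the midpoint cutoff when the states are well separated and the background-subtracted FRET baseline stays clearly below it. Otherwise, use M, or adjust the cutoff by hand and confirm opposing steps.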